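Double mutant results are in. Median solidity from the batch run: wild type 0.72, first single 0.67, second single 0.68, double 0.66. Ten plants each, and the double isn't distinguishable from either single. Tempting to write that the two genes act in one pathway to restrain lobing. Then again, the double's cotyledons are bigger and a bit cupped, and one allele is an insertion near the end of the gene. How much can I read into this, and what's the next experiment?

Your result is consistent with one pathway, but doesn't establish it. The singles lower solidity by 0.05 and 0.04, so additivity predicts about 0.63 for the double. That is only 0.03 from what you saw, and ten plants may not resolve the gap. Automated segmentation may miss the largest, most lobed cells, which could make a stronger double resemble the singles however many plants you add. Cupping can also distort outlines, solidity changes as cells grow and may be near its floor, and a late insertion may leave a partly functional protein, which undermines an epistasis argument.

The decisive experiment is a double made with two confirmed nulls, but I'd work in this order:

1. Check each genotype's outlines against the raw stacks, looking for missed or split large, lobed cells, and for lost lobes or dropped cells on the double's slopes. Your images may be unaffected, so test by hand tracing every complete, in-focus cell touching a diagonal across each field, blind to genotype. If the missed cells are more lobed, or the genotype differences change, use the traced solidity and area. If curvature matters, flatten cotyledons with small relief cuts or measure on the surface in MorphoGraphX.

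2. Reanalyze what you have. Using one value per plant, fit a two-way model and examine the interaction and its confidence interval. If the interval includes zero, you haven't excluded additivity.

3. Compare cells of similar area, since larger cells are usually more lobed. Add lobe number and neck width, which can reveal differences that solidity misses, though automated values describe only the detected cells.

4. Test the insertion by RT-PCR upstream of, across and downstream of the site. Remaining transcript leaves partial function possible, in which case get an early disruption or a CRISPR deletion and remake the double. Order seed now, as this is the slow step.

5. Grow all four genotypes together and sample at an early and a mature stage, since young cells may show differences before solidity levels off. About 20 plants each is a reasonable start, adjusted to your observed variance.

Measure cotyledon area and cupping too. If these changes appear only in the double, the genes may have overlapping roles in organ growth.

If the tracings agree, you can write that "solidity in the double mutant was not detectably lower than in either single mutant." If that holds with nulls, and you can exclude additivity, proposing a shared pathway is reasonable.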